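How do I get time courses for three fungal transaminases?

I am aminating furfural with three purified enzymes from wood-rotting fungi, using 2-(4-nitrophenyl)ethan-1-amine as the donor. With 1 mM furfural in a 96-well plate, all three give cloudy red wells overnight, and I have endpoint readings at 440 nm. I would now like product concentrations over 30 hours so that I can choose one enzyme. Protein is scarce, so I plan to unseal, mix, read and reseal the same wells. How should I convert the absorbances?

Best answer: Change the handling first. The red material is a precipitate, and its opaque suspension is only semi-quantitative however well you mix. You can make it measurable by collecting it on the seal, where it forms a transparent layer.

Set up quadruplicate 200 µL reactions, close them tightly with optically clear adhesive PCR film, and take a baseline. Shake the plate upside down at 37 °C and 600 rpm, with the liquid touching the adhesive. For each measurement, turn it upright and read through the attached film at 440 nm, averaging nine positions per well. Then invert it again. Keep that film throughout, because a fresh seal discards the accumulated signal and makes later values too low.

Treat 0.1–1.0 mM pyruvate standards identically, allowing about 24 hours for completion, and fit a line. Product in mM is (blank-corrected absorbance − intercept) / slope, up to 1.0 mM. Check your film for leakage and linearity.

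Compare whole curves, since the fastest enzyme may inactivate first. The color reports donor consumption, so confirm your favorite by measuring furfurylamine directly.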